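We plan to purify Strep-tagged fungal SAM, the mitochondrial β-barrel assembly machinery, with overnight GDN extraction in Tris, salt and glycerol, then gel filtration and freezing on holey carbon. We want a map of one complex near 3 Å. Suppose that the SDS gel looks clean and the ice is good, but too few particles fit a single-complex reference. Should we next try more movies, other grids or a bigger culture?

I'd first ask what the rejected particles are. A denaturing gel tells you which proteins are present, but says little about how they are grouped. Membrane complexes left for hours in mild detergent can couple through exposed surfaces, leaving a clean sample short of individual copies.

SAM is known to make inverted dimers through its barrel edge strands, so look for double-sized classes. If they are there, more movies or cells will buy you the same proportion of waste. Refining the dimers instead would give you open gates of doubtful relevance.

Start again from membranes, with 200 mM arginine in the solubilization, wash and elution buffers at pH 8.0. That tilts SAM toward single complexes, probably by making nonspecific contacts less favourable, and gel filtration can then be done without it. Don't rely on treating the old sample, as reversal of existing dimers isn't established. Should you want alternative additives, screen for less aggregation and later unfolding during heating, then introduce the hits at extraction. Heat stability doesn't prove that a complex is single, so compare treated and untreated concentrates on blue-native PAGE before freezing more grids.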